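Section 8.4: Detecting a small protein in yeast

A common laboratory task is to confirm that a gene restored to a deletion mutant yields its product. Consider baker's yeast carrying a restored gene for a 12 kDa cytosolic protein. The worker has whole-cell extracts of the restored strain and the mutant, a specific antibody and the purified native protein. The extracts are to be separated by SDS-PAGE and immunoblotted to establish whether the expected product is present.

On the first gel, include purified protein mixed into mutant extract before sample buffer is added. Match the test lane's cell load and approximate band strength, and run pure protein and plain mutant extract alongside. Accept a band that aligns with the mixture and is missing from the plain extract.

Pure protein alone is an unreliable positional reference because lysate can slow small proteins, making a correct product look too large. Evidence is limited to bacterial CfaB in one gel system, so compare the pure and mixed lanes to learn whether yeast extract does likewise.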